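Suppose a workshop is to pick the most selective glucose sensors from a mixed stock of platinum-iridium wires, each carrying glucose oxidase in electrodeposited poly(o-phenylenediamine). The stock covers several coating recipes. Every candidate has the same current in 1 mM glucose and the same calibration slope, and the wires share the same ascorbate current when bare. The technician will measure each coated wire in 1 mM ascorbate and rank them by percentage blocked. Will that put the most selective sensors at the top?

It will, as we can see by following where each current comes from.

First, the enzyme turns over glucose and produces hydrogen peroxide, which is oxidized at the metal. Call the background-subtracted current in 1 mM glucose G.

Second, ascorbate needs no enzyme and is oxidized whenever it reaches the metal. At 1 mM it gives a current A₀ on bare wire and a smaller current A on coated wire. The fraction blocked is B = 1 − A/A₀.

Third, the interference that matters to a user is the unwanted current relative to the wanted one, R = A/G. A lower R is better.

Fourth, rearranging the blocking equation gives A = A₀(1 − B). Substituting this gives R = A₀(1 − B)/G.

Fifth, G appears in R but not in B, so blocking can mislead whenever G varies. This happens when the film is grown on such wire at constant potential in buffered saline with 5 mg/mL enzyme. Using 10 mM monomer in place of 300 mM lowers glucose sensitivity about 50-fold, yet both films stop more than 99% of the ascorbate current. Results differ between labs, so someone developing a recipe should start at 300 mM and check the alternative by glucose slope and R.

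Sixth, apply the facts of this stock. All candidates share one G and one A₀, so A₀/G is a constant, k, and R = k(1 − B). Every rise in B is now a fall in R. This holds regardless of which recipe made a sensor or why recipes can differ in sensitivity.

The technician should therefore record each wire's steady ascorbate current, subtract its background, calculate B and sort from highest to lowest. Enough decimal places should be kept to separate values close to 100%. No further comparison of recipes is needed for this choice, and the workshop should take the sensors that block best.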